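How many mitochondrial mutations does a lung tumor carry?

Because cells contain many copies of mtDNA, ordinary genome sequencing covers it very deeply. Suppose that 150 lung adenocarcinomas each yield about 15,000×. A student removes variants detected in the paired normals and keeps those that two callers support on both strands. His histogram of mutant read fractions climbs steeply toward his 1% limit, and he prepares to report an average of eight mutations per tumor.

That climb should first be read as possible overcounting. Extra reads shrink random noise but preserve systematic mistakes, which can slip through every filter he used. He should tabulate substitution types by strand for calls above 5%, then for 1–2%, 2–3% and 3–5%. Genuine mutations are mostly heavy-strand C>T and light-strand T>C, whereas a growing T>G share points to artifacts. Unless each lower interval he wants to include looks like the high-fraction set, he should report the average above 5%. How many real mutations lie beneath it remains an open question.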